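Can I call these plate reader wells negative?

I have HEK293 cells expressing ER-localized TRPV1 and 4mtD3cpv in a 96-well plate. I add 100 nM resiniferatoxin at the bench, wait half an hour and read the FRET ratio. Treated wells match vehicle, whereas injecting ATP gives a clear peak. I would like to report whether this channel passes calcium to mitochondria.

Not yet, and your reporter is the first thing to change. ATP empties calcium out in a burst. A trickle through TRPV1 is largely pumped back, leaving a matrix increase that 4mtD3cpv can miss on any instrument.

Transfect the more sensitive mito-R-GECO1 and wait 48 hours. Move the cells into Ca²⁺-free buffer containing 1 mM EGTA, and read few enough wells to sample red fluorescence every 5 seconds. After a baseline, inject resiniferatoxin at doses reaching 10 µM, since 100 nM may be far too little. Follow the first several minutes, then add 1 µM ionomycin to verify responsiveness. Drop the bench incubation, because after half an hour an effective dose can leave matrix calcium below where it began.

Divide each well's fluorescence change by its blank-corrected baseline and compare with vehicle injections. Support for this approach comes from limited imaging work, and wells average over nonresponders, so verify it under a microscope. Also confirm ER release, test TRPV1-negative cells, and rule out matrix alkalinization, which brightens this probe.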